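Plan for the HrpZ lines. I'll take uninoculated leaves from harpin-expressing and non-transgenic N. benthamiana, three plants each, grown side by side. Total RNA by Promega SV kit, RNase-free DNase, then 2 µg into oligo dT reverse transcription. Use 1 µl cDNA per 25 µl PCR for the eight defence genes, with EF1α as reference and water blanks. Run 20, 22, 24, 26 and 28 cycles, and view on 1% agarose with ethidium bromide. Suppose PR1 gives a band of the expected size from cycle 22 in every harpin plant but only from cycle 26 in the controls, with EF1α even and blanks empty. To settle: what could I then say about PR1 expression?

Cutting and handling leaves can induce defence genes, but PR1 takes hours to respond, so promptly frozen samples should reflect the intact plants. Both groups also meet the same lysis buffer, column and DNase, and I see no reason for these to enrich PR1 in one genotype.

The DNase could leave some genomic DNA, which matters because PR1 genes generally lack introns and water blanks would not reveal it. However, a band at cycle 22 needs roughly ten thousand starting copies or more. With this plant's large genome, that means tens of nanograms of DNA per reaction, surviving in every harpin sample but no control. That is implausible. Traces could contribute to the late control bands, but would make you underestimate the difference.

The remaining concern is that EF1α can look even because the PCR or ethidium signal has saturated. To explain your result, this would have to conceal a roughly tenfold cDNA excess in all three harpin samples despite equal RNA inputs. That is also unlikely, and your earliest cycles let you compare EF1α where saturation is least.

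You could say that PR1 transcript is consistently more abundant in uninoculated leaves of these harpin plants than in the non-transgenic controls, consistent with constitutive defence activation. Four cycles suggests roughly tenfold, or sixteenfold with perfect doubling, but two-cycle steps and visual detection make that only an order-of-magnitude estimate. Report it as a clear semi-quantitative increase, and use qPCR if you need a precise figure.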